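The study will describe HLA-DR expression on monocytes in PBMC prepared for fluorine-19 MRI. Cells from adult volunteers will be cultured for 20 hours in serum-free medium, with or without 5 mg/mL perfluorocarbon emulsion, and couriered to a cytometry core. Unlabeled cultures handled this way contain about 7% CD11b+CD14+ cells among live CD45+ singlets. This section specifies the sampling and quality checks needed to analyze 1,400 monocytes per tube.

Overnight perfluorocarbon labeling can reduce the measured CD11b+CD14+ fraction to roughly a tenth of its unlabeled value without lowering viability. A conventional two- to fourfold margin would therefore leave labeled tubes short.

We will anticipate 0.06–0.12 times baseline, or about 0.4–0.8%, and size acquisition with a factor of 0.05. Each labeled tube will require 1,400 / (0.07 × 0.05) = 400,000 live events. Assuming 85% viability and 50% retention through staining and gating, we will stain one million cells. Acquisition will stop on the monocyte count.

Because support for this factor is limited, paired pilot cultures from several volunteers will undergo the full procedure, including transport. A value just below the lowest labeled-to-unlabeled ratio will replace 0.05.

Absolute monocyte recovery will be a separate quality endpoint. Harvested flasks will be inspected, and a cold EDTA rinse will be stained to detect adherence. A CD33 and HLA-DR gate will test whether monocytes persist with dim CD14. Where cells are physically missing, expression results will be reported as describing a possibly unrepresentative subset.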